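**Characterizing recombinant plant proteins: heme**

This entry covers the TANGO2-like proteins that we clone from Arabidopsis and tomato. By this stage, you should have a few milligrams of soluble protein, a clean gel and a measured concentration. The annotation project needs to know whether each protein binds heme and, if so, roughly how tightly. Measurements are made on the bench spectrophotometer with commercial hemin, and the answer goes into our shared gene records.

Establish incubation time and redox conditions before titrating. With ferric hemin, this family can take over four hours to show a Soret peak, so a quick scan may miss a binder.

1. Dilute untagged or Strep-tagged protein to 10 µM in 50 mM Tris-HCl, pH 7.9, with 150 mM NaCl. His-tags can coordinate heme themselves.
2. **Prepare matched reactions with and without 5 mM fresh dithiothreitol (DTT)**, then add 10 µM hemin freshly dissolved in DMSO. Reductant can give an earlier, larger peak.
3. Start hemin-only and protein-only controls for both conditions simultaneously, because DTT in air can alter or degrade heme.
4. **Incubate for six hours in darkness at 20 °C.** Scan 300–600 nm immediately, at 30 minutes and hourly to catch both fast and slow binding.
5. Subtract both buffer-corrected controls and follow the peak near 412 nm. Its plateau sets your incubation time. Expected timings come largely from one bacterial protein, so check every plant protein individually.
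6. Incubate separate tubes containing 0–30 µM hemin for that time under the better condition. Saturation near 10 µM suggests one heme per protein.
7. Fit ΔA = ΔAmax × [S − √(S² − 4PH)]/(2P), which allows for depletion of free heme. P and H are total protein and heme, and S = P + H + Kd. Record Kd as apparent.
8. Check positives against an identically treated nonbinding protein or folded binding-site mutant to test specificity. Confirm independently, for example by tryptophan quenching corrected for heme absorbance.
9. Try sodium dithionite anaerobically if DTT fails or oxidation state matters. DTT might reduce cysteines or coordinate iron, so its effect does not prove a ferrous preference.

If only a short assay without reductant was run, record that slow or reductant-dependent binding remains untested. Never annotate heme trafficking from these spectra alone.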